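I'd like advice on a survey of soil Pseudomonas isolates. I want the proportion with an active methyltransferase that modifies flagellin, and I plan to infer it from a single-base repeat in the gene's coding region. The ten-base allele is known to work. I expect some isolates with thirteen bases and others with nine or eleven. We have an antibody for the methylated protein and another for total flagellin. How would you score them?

Assay thirteen before counting it as active. In Neisseria meningitidis, lengthening the PptA enzyme's repeat from eight bases to eleven preserves the frame but abolishes detectable pilin modification. That may not carry over to your enzyme, but if it does, frame-based scoring will overcount.

Blot denatured protein from a few independent thirteen-base isolates with both antibodies, beside ten-base and frameshifted controls, and resequence those cultures. If controls behave, score consistent methylation ON and consistent absence despite flagellin OFF. Leave mixed results unresolved. Score the proven allele ON and your frameshifts OFF now.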